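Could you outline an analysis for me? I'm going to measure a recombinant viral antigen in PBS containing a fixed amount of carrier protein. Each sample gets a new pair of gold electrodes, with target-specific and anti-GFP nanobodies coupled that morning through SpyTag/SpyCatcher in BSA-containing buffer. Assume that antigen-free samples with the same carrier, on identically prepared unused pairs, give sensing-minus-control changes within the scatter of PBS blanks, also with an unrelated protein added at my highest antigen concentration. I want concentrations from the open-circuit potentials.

Use ordinary control subtraction and a standard curve, and keep your preparation as it is.

Subtraction misleads when nontarget protein raises the anti-GFP electrode's potential and the sensing electrode doesn't share the rise. The difference then looks like binding, and protein-free blanks can't reveal it. Your antigen-free samples, however, contain the same protein background as your unknowns, and they meet electrodes in the same unused state. Their difference stays within blank scatter, so that background creates no signal in the quantity you will report.

1. Prepare standards spanning the expected concentrations, using the same carrier as the unknowns. Assign a new pair to each replicate.
2. After coupling, rinse the pair with coupling buffer and 1× PBS. Leave it in a 1× PBS blank for 15 minutes, then wash and record both baselines in 0.001× PBS.
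3. Apply the standard or unknown at physiological ionic strength for 15 minutes at room temperature, mixing at 5-minute intervals. Wash and take the final readings in 0.001× PBS.
4. Find each electrode's change by subtracting its baseline from its final reading. Then calculate D = sensing change − control change. Binding that lowers the sensing potential makes D negative.
5. Use your antigen-free samples as the negative controls for the threshold. Take their mean D minus three standard deviations, and count anything more negative as detected.
6. Plot D against standard concentration and fit a curve over the range in which the response changes with concentration. Dilute any unknown that lies above this range in the same carrier solution, and measure it on a new pair.

Report samples that don't pass the threshold as not detected. For the rest, read the concentration from the curve, multiply by any dilution factor, and give the mean and spread of the replicates.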